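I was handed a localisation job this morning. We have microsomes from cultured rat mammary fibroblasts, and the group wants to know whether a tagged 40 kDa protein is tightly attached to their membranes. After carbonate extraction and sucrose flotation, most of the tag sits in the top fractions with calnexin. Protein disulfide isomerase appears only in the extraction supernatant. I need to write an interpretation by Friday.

Would carbonate have emptied these vesicles? It falls short in casein-filled organelles from lactating gland, where leftover luminal protein can float with membranes. For those I would use saponin in a pH 7.4 buffer that dissociates casein micelles. But these cells are fibroblasts, which make no casein, and the soluble luminal marker has come out completely. The ordinary reading holds, and I have no reason to re-extract. I will report the protein as carbonate-resistant and tightly membrane-associated, showing both marker blots beside it.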